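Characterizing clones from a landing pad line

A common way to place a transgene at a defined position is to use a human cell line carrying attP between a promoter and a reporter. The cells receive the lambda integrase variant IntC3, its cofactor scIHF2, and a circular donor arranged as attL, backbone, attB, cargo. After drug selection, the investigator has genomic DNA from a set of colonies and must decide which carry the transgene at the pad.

Phage biology suggests looking for attP × attB junctions, but that screen alone can reject every targeted clone. Offered both donor sites, IntC3 favors attL and brings in the whole plasmid.

Begin by cutting the donor map at attL and writing the full circle into the pad. The expected order is promoter, attP, backbone, unused attB, cargo, attL, reporter. No attR forms. Amplify the upstream junction with promoter and backbone primers, and the downstream junction with distal cargo and reporter primers. In parallel, map and test for insertion through attB and for insertion of a circle that has lost its backbone.

Drug resistance and a change in fluorescence do not identify the route, and most colonies showing both may fail confirmation. Subclone the PCR positives, sequence both junctions, check internal order by PCR, and establish copy number with a Southern fragment reaching into flanking DNA.

The preference is unexplained and rests on limited evidence from selected cells. Compare the routes afresh whenever the locus, integrase variant or cofactor conditions change.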